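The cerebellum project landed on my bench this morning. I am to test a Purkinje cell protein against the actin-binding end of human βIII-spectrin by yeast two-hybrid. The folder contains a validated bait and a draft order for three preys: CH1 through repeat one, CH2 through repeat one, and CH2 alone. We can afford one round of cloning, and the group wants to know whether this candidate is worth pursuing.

All three could fail for one reason: each keeps CH2's opening helix, which can suppress binding in related β-spectrins. Three negatives would then tell me little.

I'll replace CH2 alone with a fragment missing both CH1 and that helix, continuing through repeat one. Aligning to mouse βII residues 185–411 will give me the boundaries. Cutting into a fold feels wrong, but it can bring out a strong interaction. Since I'm borrowing the cut from relatives, I'll judge it against the otherwise identical whole-CH2 prey on a 3-aminotriazole series, with expression checked.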